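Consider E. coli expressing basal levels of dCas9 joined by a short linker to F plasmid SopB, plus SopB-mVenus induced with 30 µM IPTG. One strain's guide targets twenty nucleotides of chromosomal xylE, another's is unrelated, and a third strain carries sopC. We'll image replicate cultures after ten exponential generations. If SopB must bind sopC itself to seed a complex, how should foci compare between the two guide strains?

The useful starting point is why SopB imaging works at sopC. The centromere offers a tandem array of binding sites, from which SopB loads and accumulates over neighbouring DNA. A focus appears because many tens to hundreds of fluorescent molecules gather in one place and outshine the free pool. Your xylE target holds just one dCas9 per chromosome copy, so it lacks that amplification unless tethered SopB can start the process itself.

Could the tether give a spot anyway? Its SopB can pair with SopB-mVenus, but that brings only one or a few fluorophores to the locus. Against an induced pool of roughly hundreds to thousands per cell, you would probably need tens to see a focus by ordinary imaging. Any aggregates of SopB-mVenus would form regardless of the guide, so they would not separate the strains either.

I would also consider whether the short linker lets SopB interfere with target recognition. Guide-directed binding needs an intact dCas9 and an accessible target beside a PAM. The E. coli chromosome is readily targeted, basal expression is often sufficient, and dCas9 tolerates many terminal fusions, so complete failure seems unlikely. It also would not change your prediction, since failed tethering gives diffuse fluorescence too. It matters only if you later argue backwards from absent foci to a requirement for sopC. For that, confirm binding by ChIP-qPCR or by guide-dependent repression of xylose-induced xylE.

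If SopB must bind sopC to seed a complex, the two guide strains should look alike, with diffuse or nucleoid-associated fluorescence and the same low background of occasional spots. The xylE guide should add no foci, while the sopC strain should show clear ones, confirming that SopB-mVenus can assemble at 30 µM IPTG.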